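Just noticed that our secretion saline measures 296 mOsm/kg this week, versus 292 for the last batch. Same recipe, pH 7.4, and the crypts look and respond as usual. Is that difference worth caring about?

No, carry on using it. A difference of 4 mOsm/kg is about 1.4%, which is ordinary variation from weighing, making up to volume, adjusting the pH and the osmometer itself. Both values are physiological, and your crypts are behaving normally, so there is no need to dilute or remake it.

Note the reading with the batch, and use the same batch for control and test wells within each experiment. I'd only investigate if a batch came out more than about 10 mOsm/kg from your usual value, in which case I'd reread it alongside a 290 mOsm/kg standard before remaking it.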